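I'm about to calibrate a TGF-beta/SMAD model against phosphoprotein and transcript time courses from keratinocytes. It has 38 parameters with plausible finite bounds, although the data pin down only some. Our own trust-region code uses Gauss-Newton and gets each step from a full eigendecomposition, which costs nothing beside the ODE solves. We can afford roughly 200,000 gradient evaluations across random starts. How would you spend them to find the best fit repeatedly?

Change the step calculation first. Your full solution probably exposes you more to Gauss-Newton's curvature errors, and searching just two directions usually buys more successful starts with the same budget.

Given gradient g and Gauss-Newton matrix B, record in v each parameter's distance to the bound along −g. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Get −H⁺ĝ by SVD, then orthonormalize it with ĝ to make Q. Pass Qᵀĝ, QᵀHQ and the current radius to your existing solver, and convert its answer q into the step DQq. Keep your bounds. When a step crosses one, use whichever of truncation, reflection or a constrained gradient step predicts the greatest decrease.

Other groups have had mixed outcomes, so spend a little budget running both versions from one set of starts. Tally endpoints within two negative log-likelihood units of the best either finds. Examine that tally alone and per gradient evaluation, and revert if your original clearly leads.

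Afterward, try building BFGS alongside Gauss-Newton and switching permanently once the radius stays unchanged for 50 consecutive iterations. This often helps, but can hurt.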